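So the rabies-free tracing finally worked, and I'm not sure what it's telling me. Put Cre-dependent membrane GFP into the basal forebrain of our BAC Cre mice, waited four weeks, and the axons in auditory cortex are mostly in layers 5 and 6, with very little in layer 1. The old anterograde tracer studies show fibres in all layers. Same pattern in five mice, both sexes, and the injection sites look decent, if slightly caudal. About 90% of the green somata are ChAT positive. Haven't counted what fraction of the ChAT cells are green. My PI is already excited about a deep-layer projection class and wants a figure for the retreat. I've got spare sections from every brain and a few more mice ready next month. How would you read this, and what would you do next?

My best guess is that you've labelled a subset of the cholinergic projection, selected by the BAC line, the injection position or both. That subset could really prefer deep layers, but you can't yet call it a class. Five mice show reproducibility, though they share the same biases, and 90% ChAT positivity establishes specificity without telling you about coverage.

BAC lines can miss part of their target population, so first stain spare sections for ChAT and count the fraction that are green, both in the injection core and along the rostrocaudal axis. Many unlabelled cells among green ones suggest patchy Cre or poor transduction, which a Cre stain can help separate. High coverage that falls away with distance points to placement. Caudal is sensible for auditory cortex, but you could still be missing cells that supply layer 1.

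In the same run, stain auditory cortex for VAChT and amplify the GFP, since thin superficial axons are easily missed. If green fibres appear in layer 1, it was detection. If layer 1 is rich in VAChT fibres that aren't green, you're missing their source, although local ChAT interneurons contribute some. Check that the deep green axons are varicose and VAChT positive, because they could be passing fibres or come from your ChAT-negative 10%. The old tracers also labelled noncholinergic neurons, so your results needn't conflict.

Next month, I'd split the mice between your current site and a slightly more rostral one, and add ChAT-IRES-Cre knock-ins at the current coordinates if you can get them. All layers filling in the knock-in would implicate the line, while a shift with position would suggest topography. Establishing a class would then take single-axon reconstructions or retrograde labelling from superficial versus deep layers.

For the retreat, show GFP and VAChT depth profiles for each mouse beside the injection maps and coverage counts. You can comfortably title it "Basal forebrain neurons labelled in this line preferentially innervate deep auditory cortex" if the pattern survives amplification.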